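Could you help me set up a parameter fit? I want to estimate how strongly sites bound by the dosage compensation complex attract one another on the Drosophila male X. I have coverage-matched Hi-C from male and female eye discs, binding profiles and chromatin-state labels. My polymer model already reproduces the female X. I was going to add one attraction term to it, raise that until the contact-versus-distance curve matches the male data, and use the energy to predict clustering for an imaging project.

Build an unpaired baseline before fitting that energy. Your female model describes an X lying against its homolog. Without a partner, the fibre is predicted to make relatively more distant contacts, probably through greater flexibility. Your new term would absorb that change and could exaggerate clustering.

1. Represent both female copies explicitly. Start them together, tether about 100% of active, 75% of Polycomb and 50% of remaining beads, and recheck the female fit.
2. Freeze the labels and energies, start the copies apart without tethers, and run a few hundred fresh trajectories. Dropping inter-homolog contacts from the old runs would move the slope the wrong way, making it steeper.
3. Compare this baseline with the male data, fitting log contact against log distance over roughly 50–375 kb for each state. Inactive chromatin is your best check on the pairing shift.
4. Fit the attraction only to what remains, remembering that increased activity may also contribute.

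Support for the pairing effect comes from a single model, so vary the tether fractions and carry a range of energies into your imaging predictions.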